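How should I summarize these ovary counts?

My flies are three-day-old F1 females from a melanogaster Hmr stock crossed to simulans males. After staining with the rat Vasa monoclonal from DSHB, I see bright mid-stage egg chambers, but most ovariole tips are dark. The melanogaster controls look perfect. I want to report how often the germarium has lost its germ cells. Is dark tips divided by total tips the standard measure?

In these hybrids, the two parental Vasa proteins do not seem to appear together. Only the simulans one has been detectable up to and including stage 3, and your monoclonal detects only the melanogaster one. You could get exactly that picture with germ cells present in the tips. Your controls cannot expose the problem because all their Vasa is melanogaster Vasa.

Stain a fresh batch with an anti-Vasa that you have verified on germaria from each parent species, and set the exposure using hybrid tips. Many will probably still be empty, which you can confirm with alpha-spectrin for spectrosomes and fusomes, plus Traffic jam for the soma. Then give occupied germaria as a fraction of all scored, saying which antibody and ovaries you used.

The timing has not been widely checked, so include your monoclonal too. The proportion of tips positive with the new antibody that stay dark with the old one estimates how often it fails. Meanwhile, label your present negatives "no detectable melanogaster Vasa."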